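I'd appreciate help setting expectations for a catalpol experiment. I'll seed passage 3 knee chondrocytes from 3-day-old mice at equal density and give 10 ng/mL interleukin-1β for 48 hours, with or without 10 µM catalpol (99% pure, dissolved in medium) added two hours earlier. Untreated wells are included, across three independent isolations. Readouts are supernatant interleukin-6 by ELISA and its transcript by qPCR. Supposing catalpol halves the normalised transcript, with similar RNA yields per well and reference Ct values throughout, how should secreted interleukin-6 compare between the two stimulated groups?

Let's start with what connects our two readouts. Interleukin-6 is secreted soon after it is made, with little storage, so output generally follows the transcript. The qPCR gives us a snapshot at 48 hours, while the ELISA gives us what has accumulated throughout.

Could catalpol lower secretion just by damaging the cells? To halve it through cell loss, we would need to lose roughly half of them, which should show in RNA yield per well. Yields and reference Ct values are similar, and the transcript has fallen after normalisation, so toxicity is a poor explanation.

Now let's ask whether anything else we add could separate the groups. Catalpol is dissolved in medium, so there is no solvent effect. At 10 µM its osmotic contribution is negligible, and a 1% impurity would be at roughly 0.1 µM. We have no good reason to expect this small glycoside to disrupt a washed sandwich ELISA, and that could not lower the transcript anyway. Plastic and three passages push chondrocytes towards a fibroblast-like state, and interleukin-1β also suppresses their cartilage programme, but both stimulated groups share those conditions, along with the medium and any adsorption losses.

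That leaves timing. If catalpol acted only late, protein secreted earlier would dilute the difference. To erase it, most of the secretion would have to precede any suppression. With catalpol present two hours before stimulation and throughout, timing is more likely to shift the ratio modestly.

We should therefore expect clearly less secreted interleukin-6 with catalpol, roughly half that with interleukin-1β alone as a working estimate, and probably still above untreated wells. With equal medium volumes and samples diluted into the ELISA's range, we can read that as reduced production per cell.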